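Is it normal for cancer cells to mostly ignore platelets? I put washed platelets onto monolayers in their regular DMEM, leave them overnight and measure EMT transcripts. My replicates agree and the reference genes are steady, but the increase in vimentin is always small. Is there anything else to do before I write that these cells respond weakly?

Yes, try an EGTA titration. Ordinary medium has enough calcium to mute the response, likely because platelets activate before touching the cells, and replication cannot reveal that. Add the chelator right before your platelets, covering 0–3.5 mM in small increments. Your best bet is 2 mM, about equal to DMEM's calcium, though lower-calcium media need less. Going past 3 mM can all but kill induction. Run buffer and TGF-β controls throughout, and reject doses that change them or lift cells. The trick is only lightly tested, so trust your own curve.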